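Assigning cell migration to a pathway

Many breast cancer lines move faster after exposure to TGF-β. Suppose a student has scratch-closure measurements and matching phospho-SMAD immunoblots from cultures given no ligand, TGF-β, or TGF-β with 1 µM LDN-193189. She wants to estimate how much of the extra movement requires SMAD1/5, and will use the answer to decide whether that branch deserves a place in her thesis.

Such an estimate assumes that the branch was actually off. Her blots can test this through the ratio (drug-treated − unstimulated) / (TGF-β alone − unstimulated), using normalized phospho-SMAD1/5 at its peak, roughly an hour after stimulation. She should expect a value above zero. Although this concentration suffices against BMP, it lets part of the TGF-β signal through. Cells might keep migrating on what remains, leading her to dismiss a pathway that matters.

She should repeat the assay with 1 µM LDN-193189 and 0.125–0.25 µM SB-431542 together. The second drug slightly restrains TGFBR1, which affects SMAD1/5 more than SMAD2. The right amount is the smallest that drives the ratio to about zero while the equivalent ratio for phospho-SMAD2 stays near one. Controls should include each drug alone and 10 µM SB-431542, which disables both branches.

The induced migration lost under the combination then provides her estimate, ideally backed by a SMAD1/SMAD5 double knockout. If LDN-193189 alone already prevents the extra movement, partial inhibition may simply be enough for that behavior.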